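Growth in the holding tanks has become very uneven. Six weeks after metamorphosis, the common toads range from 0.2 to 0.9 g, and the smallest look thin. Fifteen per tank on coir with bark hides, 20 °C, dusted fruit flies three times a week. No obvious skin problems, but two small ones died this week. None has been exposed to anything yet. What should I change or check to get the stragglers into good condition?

My best bet is that the small ones are underfed. Three meals a week is lean for toadlets, and the big ones take most of it. Sort them by size today, keep the stragglers in groups of three to five, and feed daily, with a little left over between meals. Offer springtails and small flightless fruit flies, plus gut-loaded pinhead crickets as they grow.

Check moisture next, because toadlets this small dry out within hours. Keep the thin ones on damp paper towel, changed daily, with a hide and a very shallow dish of dechlorinated water. That also makes prey and droppings easier to see. Your 20 °C is fine.

Look at the dust too. Use fresh calcium with D3 at most feeds and a weekly multivitamin containing preformed vitamin A. Repeatedly striking without catching anything suggests vitamin A deficiency, while twitching or weak legs suggests low calcium.

Watch a feed and weigh twice a week. If competition was the problem, they should be gaining within two weeks. Any that eat well but stay thin need a faecal check for lungworm and other parasites. If they refuse food or another dies, get your vet in promptly and ask about chytrid and ranavirus, which normal skin doesn't exclude. Refrigerate any carcass for same-day examination, and meanwhile use separate gloves and tools for each tank.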